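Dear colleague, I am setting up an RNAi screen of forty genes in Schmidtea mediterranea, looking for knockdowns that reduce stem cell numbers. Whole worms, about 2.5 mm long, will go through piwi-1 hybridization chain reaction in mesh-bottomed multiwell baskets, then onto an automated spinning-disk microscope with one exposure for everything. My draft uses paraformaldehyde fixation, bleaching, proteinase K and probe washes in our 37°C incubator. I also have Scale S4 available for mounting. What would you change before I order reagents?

The biggest change is to swap proteinase K for DEEP-Clear S1. Baskets and a spinning disk still leave you labeling cells inside an intact worm, and at a fixed exposure, dim cells will be scored as missing. Digestion lets label reach deeper but does little for each cell's brightness. S1 does both, even in worms with no pigment left, and using the two together is no better than S1 alone.

I would run each plate like this:

1. Fix, reduce and store the worms in methanol. Rehydrate them and bleach with formamide/peroxide.
2. Lower the baskets into S1 at 37°C for half an hour, then wash in SSCT (5× SSC plus 0.1% Triton X-100).
3. Allow 30 minutes of prehybridization and two hours in 10 nM probes, both at 37°C. You gain nothing noticeable by waiting overnight.
4. Take the plate out of the incubator for its four 30-minute washes in HCR wash buffer. At about 23°C you should keep around three times as much signal. Use the same temperature for every plate.
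5. Pass through SSCT and amplification buffer, then amplify overnight at room temperature with each hairpin at 60 nM.
6. Wash in SSCT for upwards of an hour, post-fix in 4% paraformaldehyde for ten minutes, quench in 0.125 M glycine for another ten, and wash once more.
7. Leave the Scale S4 on the shelf, because it wipes out HCR fluorescence. ProLong Glass will hold animals still through a long run. Fluoromount-G or 80% glycerol is a little brighter if drift is no concern.

Put irradiated worms and a no-probe well on each plate, since cooler washing could retain nonspecific signal. These recommendations come from a single laboratory, and brighter cells do not guarantee correct counts. Before screening, use a pilot plate to plot cell intensity by depth and compare your own counts with the software's in the deepest slices you need. Judge individual slices, because a maximum projection can look excellent over a dark interior.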